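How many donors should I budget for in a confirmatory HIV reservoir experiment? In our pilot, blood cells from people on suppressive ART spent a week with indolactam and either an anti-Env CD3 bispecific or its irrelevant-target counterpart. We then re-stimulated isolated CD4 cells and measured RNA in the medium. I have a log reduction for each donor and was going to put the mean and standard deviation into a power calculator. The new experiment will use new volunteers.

Your sample size depends heavily on how many volunteers can show an effect at all. A PKC agonist such as indolactam can, by itself, lower re-stimulated RNA in some donors, and a working bispecific may add nothing detectable there. Both your arms contained it, so your mean may blend informative and uninformative donors in proportions that will change next time.

If a fraction f cannot show an effect and the others average a log reduction d, the pooled mean is about (1 − f) × d. To obtain n informative donors, budget roughly n/(1 − f). Planning for half means recruiting twice as many. For a pooled test, halving the effect requires about four times as many at unchanged variance. Don't discount your pilot mean again, since it already includes any dilution. One half is a weakly supported guess, so calculate a range.

Then budget to measure this in each new volunteer, since no pilot can classify other people.

1. Prepare replicates of vehicle (V), indolactam (A), indolactam plus control (C), and indolactam plus active bispecific (T). Match total bispecific concentrations and maintain antiretrovirals throughout.
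2. On day seven, isolate CD4 cells and re-stimulate equal viable numbers from all four arms for three days.
3. Flag donors whose A/V drop exceeds replicate variation, under a rule set before viewing T. This also checks your planning guess.
4. Confirm that C/A is around one, since a departure suggests target-independent CD3 effects, and that C comfortably exceeds the quantification limit.
5. Compute 100 × (1 − T/C) from medians and apply a rank test.
6. Present everyone, pooled and split by flag, with flagged nulls described as inconclusive.

A flag does not establish that someone cannot respond, so extra recruits supplement flagged donors and never replace them. Describe your endpoint as inducible RNA, because a reduction does not prove cell death.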